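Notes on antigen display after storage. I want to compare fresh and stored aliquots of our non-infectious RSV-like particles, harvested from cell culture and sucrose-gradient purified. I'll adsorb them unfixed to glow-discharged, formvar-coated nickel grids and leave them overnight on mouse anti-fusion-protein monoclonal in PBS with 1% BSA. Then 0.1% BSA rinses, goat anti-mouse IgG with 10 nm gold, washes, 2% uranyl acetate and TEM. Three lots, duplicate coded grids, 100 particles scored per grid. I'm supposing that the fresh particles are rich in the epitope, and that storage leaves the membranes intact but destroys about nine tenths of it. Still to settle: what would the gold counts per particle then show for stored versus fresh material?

Let's imagine that the grids look clean, yet stored and fresh particles score alike. Which step could have hidden the loss?

We might suspect the gold conjugate of sticking directly to particles, which clean surrounding film would not exclude. To mask the difference, that binding would have to rival the specific signal on epitope-rich particles. Goat anti-mouse IgG has no particular affinity for these membranes, and they have spent the night in BSA, so a small background is much more likely. A grid without primary antibody would measure it.

Crowding is harder for controls to reveal. An antibody-coated 10 nm gold probe occupies a patch roughly 20 nm across, so the exposed face of a 100 nm particle holds a few dozen at most. Fresh particles could approach that limit, compressing the difference. To erase it, though, the surviving tenth would also have to fill the surface. Starting from a rough estimate of a hundred or two accessible spikes, we would retain the equivalent of only a few tens at most, and only a fraction of those would acquire gold. Overnight incubation helps the primary find surviving epitopes, but it cannot replace lost ones.

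We should therefore see clearly less gold on stored particles in all three lots, despite similarly intact membranes. As a rough illustration, fresh particles might carry 10 to 20 gold each and stored ones 1 to 4, with more left unlabelled. Background and crowding may make the drop smaller than tenfold, so we should report it as reduced labelling without converting it into an exact percentage of epitope lost.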